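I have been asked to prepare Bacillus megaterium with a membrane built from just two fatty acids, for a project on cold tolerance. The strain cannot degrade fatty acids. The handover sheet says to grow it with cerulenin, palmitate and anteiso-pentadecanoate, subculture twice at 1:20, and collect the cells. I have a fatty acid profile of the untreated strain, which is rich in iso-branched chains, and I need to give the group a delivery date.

Two subcultures would leave one part in 400 of the old chains, but only inherited molecules enter that sum. If synthesis continues at a trickle, native chains could be topped up while the culture looks perfectly well. B. subtilis can need five to eight such passages to adapt and clear them. That guide is thinly supported even there, so I will reserve time for eight and call the date provisional.

My first job is to titrate fresh cerulenin and find a dose at which this species grows only when fed the fatty acids, carried on albumin. If feeding cannot rescue it, this approach is unusable.

At each subculture I will set up a companion tube with the drug and no fatty acids. Turbidity there would tell me that inhibition has failed, but a clear tube cannot certify the membrane. For that I need methyl ester GC/MS at every passage, using the untreated profile to locate the iso-branched peaks. I will deliver when those are undetectable, including in the final pellet. If they level off, I will recheck the cerulenin.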